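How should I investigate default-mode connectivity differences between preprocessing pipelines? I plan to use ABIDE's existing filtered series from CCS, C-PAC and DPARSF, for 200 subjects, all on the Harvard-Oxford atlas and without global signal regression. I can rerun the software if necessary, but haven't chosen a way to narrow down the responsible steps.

Best answer: Parcellation strongly affects network measures, but your single atlas takes care of that.

Working from other people's labelled outputs can mislead, because a supposedly common step may be missing from one arm and get mistaken for a documented difference. In ABIDE that happens with NIAK, whose "filtered" series equal its unfiltered ones, so comparisons involving it need variant checks, spectra and matched filtering.

Your list contains only the three pipelines that really are band-passed in that release, so the ordinary approach applies. Convert correlations with z = arctanh(r) and calculate within-subject gaps for each pair of pipelines. Use the documentation to shortlist differences such as nuisance regression, intensity normalisation and registration. Then vary those one at a time, and see which changes close the default-mode gap.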